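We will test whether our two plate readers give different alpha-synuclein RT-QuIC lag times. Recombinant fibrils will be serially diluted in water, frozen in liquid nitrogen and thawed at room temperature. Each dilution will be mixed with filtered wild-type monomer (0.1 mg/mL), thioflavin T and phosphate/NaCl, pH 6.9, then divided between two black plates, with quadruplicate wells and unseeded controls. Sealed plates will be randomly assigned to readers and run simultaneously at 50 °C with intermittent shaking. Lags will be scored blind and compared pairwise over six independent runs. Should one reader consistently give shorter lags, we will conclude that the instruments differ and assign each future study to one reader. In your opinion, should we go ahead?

Seed handling is the most obvious source of variation here. Fibrils diluted in water can stick to tubes, and freezing and thawing can fragment, clump or destabilise them, shifting lag times. However, each dilution is mixed with monomer before being divided between plates, so both readers inherit the same seed history and substrate. Chance differences in seed number at the weakest dilutions should add scatter without favouring an instrument.

The plates themselves could differ through filling order or sealing, but random assignment keeps those differences from being tied to one reader, and simultaneous runs remove reagent ageing. Incubation at 50 °C raises the possibility of evaporation and spontaneous aggregation. Sealing limits the former, and unseeded controls will reveal the latter.

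Some things will not be shared. Identical settings can produce different well temperatures, warming rates and shaking forces, all of which affect fibril growth or breakage. Optical gain and noise can also make the same reaction cross a fluorescence threshold earlier on one machine. These would matter if you intended to claim that aggregation itself was faster, or to identify the mechanism. Your question is whether the readers, as operated, return different lags, so these effects belong to what you are measuring. Keeping each study on one reader is a sensible response to any of them.

Finally, the comparison treats the run as the meaningful pair. If the readers were equivalent, the same one would come first in all six runs only roughly three percent of the time. A less consistent result would not prove equivalence, but you have not proposed that inference.

I would go ahead as planned. I am confident that a consistent difference would carry little risk of being a preparation artefact and would justify your rule, although its size may be particular to these assay conditions.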